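Should a negative result make us push the system harder, or observe it differently? When mice lack the normal pathway to the coenzyme NAD+, labelled nicotinic acid seems not to feed its production. Measuring total NAD+ reveals a rise, the label probably having been swapped out along the way.

A mycobacterial gene may resist direct deletion, although removing it by way of a temporary spare copy leaves healthy cells. Possibly the mutants struggle only during selection. In each case, the first method asks for more than the phenomenon itself.

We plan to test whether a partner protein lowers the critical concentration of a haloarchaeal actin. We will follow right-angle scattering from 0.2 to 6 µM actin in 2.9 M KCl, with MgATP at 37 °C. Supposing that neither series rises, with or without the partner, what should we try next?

Scattering asks for conspicuous polymer, much as tracing asks for retained label and deletion for surviving selection. Both series could contain unseen filaments, and a real regulator might be abandoned.

Change the observation before making more protein, because haloarchaeal actin can pellet with ATP yet stay undetectable by scattering until crowded. Spin three-hour reactions at about 436,000 × g for 30 minutes. If actin pellets, try scattering with 17.6% PEG 8000, three-hour endpoints, and ADP and partner-only controls. On evidence limited to one actin, this gives critical concentrations near the pelleting values. Crowding might alter the partner's effect, so confirm that comparison by PEG-free pelleting.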